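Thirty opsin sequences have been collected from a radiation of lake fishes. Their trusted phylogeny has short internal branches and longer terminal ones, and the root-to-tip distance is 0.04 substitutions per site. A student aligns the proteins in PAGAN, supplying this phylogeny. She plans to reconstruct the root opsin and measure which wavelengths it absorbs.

1. When can a correct guide tree harm a root reconstruction?

It can do so with PAGAN or Clustal Omega when a star-like family has frequent indels and about one substitution per site from root to tip.

2. Do these opsins meet that description?

They do not. At 0.04 substitutions per site, homologous positions are easy to match, and aligners usually perform similarly.

3. How should the student proceed?

She should keep her untrimmed PAGAN alignment and run marginal reconstruction with likelihood-based indel inference on the trusted phylogeny.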